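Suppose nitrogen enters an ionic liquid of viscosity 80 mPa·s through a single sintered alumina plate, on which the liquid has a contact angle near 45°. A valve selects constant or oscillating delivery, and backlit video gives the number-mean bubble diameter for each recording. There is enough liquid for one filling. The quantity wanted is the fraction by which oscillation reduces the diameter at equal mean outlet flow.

Each diameter reflects both the present flow and the state of the pores. Write S for steady flow through a plate that has never been pulsed, and O for oscillation. The target is R = 1 − O/S.

Reverse pulses probably draw in liquid and narrow the pores, so subsequent steady flow gives P = S(1 − c), where c is the carryover. Expect c of roughly 0.25 to 0.45, lasting half an hour or perhaps until drying.

Alternating the modes substitutes P for S, giving

R′ = 1 − O/P = (R − c)/(1 − c).

For positive c, this is below R. The diameter difference loses cS, and averaging more alternations cannot restore it.

It follows that S must be measured entirely before the first pulse, including tuning pulses. Begin clean and dry, let size stabilize, and record steady flow over a span matching the planned oscillatory block. Then oscillate, stabilize and measure O. Require S − O to clearly exceed extrapolated baseline drift, and report one run with repeated measurements.

The range for c rests on one sealed apparatus. Estimate yours from a final, separately analyzed steady block, using c = 1 − P/S.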